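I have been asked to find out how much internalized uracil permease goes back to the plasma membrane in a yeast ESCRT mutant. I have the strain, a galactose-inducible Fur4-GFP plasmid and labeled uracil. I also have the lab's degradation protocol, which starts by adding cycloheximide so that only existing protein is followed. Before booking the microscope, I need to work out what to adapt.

Uptake recovers when internalized permease reaches the surface again, and cycloheximide can abolish that return, as it does for Fur4 in vps37Δ. Copying our protocol could hand me a false negative. I will limit synthesis through the promoter instead, with 90 minutes of galactose and then 20 of glucose. After an hour without carbon, I will refeed glucose and follow images and 100 × uptake / pre-starvation uptake for another hour. The drug goes only into a parallel half, to check the block in my strain. My recycling measurement comes from the untreated half.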